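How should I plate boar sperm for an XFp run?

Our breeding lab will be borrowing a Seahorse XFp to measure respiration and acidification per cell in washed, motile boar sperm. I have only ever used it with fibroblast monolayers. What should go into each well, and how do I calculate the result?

Each reading comes from a temporary 2 µl chamber, which reopens for mixing. With B6D2F1 mouse sperm, about 8 × 10⁶ unattached cells per 200 µl give steady rates and full oxygen recovery between readings, so no monolayer is needed. For boar, test that load over eight untreated cycles, then add rotenone and antimycin A (1 µM each).

Count afterwards and divide rates by (sperm per µl × 2 µl). This presumes even dispersion, so check for sediment before mixing to count. Skip attachment if oxygen always recovers, rates stay level from cycle three and the inhibitors reduce respiration.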